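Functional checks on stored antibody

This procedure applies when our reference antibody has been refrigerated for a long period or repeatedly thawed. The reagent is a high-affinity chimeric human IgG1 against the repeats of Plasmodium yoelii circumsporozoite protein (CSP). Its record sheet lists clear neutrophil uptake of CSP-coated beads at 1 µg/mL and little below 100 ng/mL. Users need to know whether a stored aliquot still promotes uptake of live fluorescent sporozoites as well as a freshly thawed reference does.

1. Dilute both aliquots to 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This choice matters most. Live sporozoites can be engulfed efficiently at concentrations far too low to register on beads. At the record sheet's active dose, an aliquot that has lost most of its activity could still give full uptake and pass. Doses that high may also kill parasites directly.

2. Assign about 10,000 sporozoites to every well in one fixed volume. Antibody can be depleted at these dilutions, so unequal wells can mimic deterioration. Estimate the IgG molecules on offer per parasite by multiplying 4 × 10⁶ by the concentration in ng/mL and the volume in µL, then dividing by the parasite count.

3. Draw all parasites from one pooled preparation. Midgut sporozoites tend to be easier to engulf than salivary gland ones, and switching sources could disguise a loss.

4. Opsonize for 25 minutes at 37°C, add one neutrophil per parasite, and centrifuge to bring them into contact. Read uptake after a further 25 minutes of incubation.

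5. Run antibody-free wells and an Fc-silent version, such as N297G, alongside. These should agree, showing that the extra uptake depends on Fc function.

6. If parasites remain, stain some with anti-human IgG after opsonization, and test others for viability in the top dose alone. These checks distinguish coating from damage.

7. Inspect the reference curve before judging the stored material. The starting range has little evidence behind it and is borrowed from a different parasite and antibody system. Lower it if uptake is high throughout. Raise it, with viability monitoring, if the response has not leveled off.

8. Repeat with finer dilutions around the midpoint, where lost activity is easiest to see. A reproducible shift toward higher concentrations means that the stored aliquot has weakened.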